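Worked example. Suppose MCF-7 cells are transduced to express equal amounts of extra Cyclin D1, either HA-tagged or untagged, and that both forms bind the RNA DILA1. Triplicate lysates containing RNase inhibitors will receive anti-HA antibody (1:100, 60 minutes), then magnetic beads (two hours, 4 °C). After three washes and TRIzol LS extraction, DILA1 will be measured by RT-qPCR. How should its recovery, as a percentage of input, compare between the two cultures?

DILA1 begins in several pools: free or bound to other partners, bound to endogenous Cyclin D1, and bound to the added Cyclin D1. Lysis leaves some behind in debris, but that loss should be similar in both cultures, and an input sample taken from the cleared lysate accounts for it. Anti-HA then selects only complexes carrying the tag. In the untagged culture, DILA1 is bound to Cyclin D1 just as well, but those complexes have no HA epitope and leave with the supernatant.

During three hours of incubation and three washes, some tagged complexes will escape capture or dissociate, and a little RNA may degrade despite the inhibitors. Released RNA may also bind endogenous Cyclin D1 and be discarded. Meanwhile, some RNA sticks nonspecifically to beads and antibody in both samples. Erasing the difference would require nearly all specific complexes to be lost, or background to swamp them, and nothing in this ordinary protocol suggests either. TRIzol LS then denatures the protein and releases the retained RNA into the aqueous phase. Precipitation and reverse transcription lose some more, but should not favour either culture.

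Tagging or overexpression could in principle promote an association that is rare at natural Cyclin D1 levels. Here, however, both forms are stipulated to bind and are equally expressed. That concern limits extrapolation to the endogenous protein, but has no effect on which complexes anti-HA can capture.

DILA1 recovery as a percentage of input should therefore be clearly higher from the HA-tagged culture, with the untagged culture giving only low background. After correction for the fraction saved as input, the tagged sample will show a smaller Ct gap between immunoprecipitate and input. Its absolute recovery may still be modest, and the fold enrichment cannot be calculated from the details given.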